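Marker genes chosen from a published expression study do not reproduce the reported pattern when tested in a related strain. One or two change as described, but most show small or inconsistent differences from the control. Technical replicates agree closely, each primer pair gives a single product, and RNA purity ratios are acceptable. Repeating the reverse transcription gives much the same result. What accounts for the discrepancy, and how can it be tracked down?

Most likely the discrepancy is biological, with your conditions or strain producing a weaker or different response from the published one. Your checks largely exclude pipetting and reverse transcription, but say nothing about variation between independently grown samples.

Conditions are the first suspect. Stage, medium, temperature, treatment strength and harvest time can all change expression, and a strain that grows more slowly may be at a different stage when collected. Match the original protocol and harvest by stage. Next comes genetic background, since related strains may share only part of a response. The markers themselves may also be weak, because top hits from a single study tend to have overstated effects. Finally, an unstable reference gene can hide or create small changes, so normalise to two or three that you have shown to be stable.

Start with the data you have. Check whether raw reference Cts shift between groups at equal RNA input, and whether the inconsistent targets come up beyond about cycle 30. Then look up the published effect sizes and confirm that your primers detect the same transcripts. If the genes that reproduce had the largest original changes, you probably have a weaker version of the same response. Run a dilution series too, since a single product doesn't establish good efficiency (90 to 110%).

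The most informative experiment is to grow the original strain beside yours, each with its own control, under the published conditions. Use at least four independent biological replicates, and freeze earlier and later samples in case timing matters. If only the original strain shows the pattern, background is responsible. If both do, your earlier conditions were the likely cause. If neither does, suspect the markers or an unreported protocol detail, and ask the authors.

If you can't obtain that strain, use a known strong inducer of the pathway in yours, screen eight to ten candidates and confirm the responders in fresh samples.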